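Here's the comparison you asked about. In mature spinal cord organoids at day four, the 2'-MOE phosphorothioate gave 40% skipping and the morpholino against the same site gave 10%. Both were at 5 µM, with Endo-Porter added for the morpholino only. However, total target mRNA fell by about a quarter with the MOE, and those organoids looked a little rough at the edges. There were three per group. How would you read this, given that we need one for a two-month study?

I'd provisionally favour the MOE, but wouldn't commit to two months at 5 µM yet. The morpholino may have penetrated poorly, or day four may be too early to judge it. Morpholino skipping can build for weeks in mature retinal organoids, and it's worth checking whether spinal ones behave similarly. With three per group, the MOE's 25% mRNA drop could be noise, but the rough edges make it worth checking.

1. Phosphorothioate toxicity is my first concern. A chemistry-matched control would probably cause similar damage, and a lower dose should help.
2. Skipping may itself lower the RNA, through decay if the product is out of frame, or because your qPCR overlaps the skipped exon. Measure constitutive exons against two or three reference genes. A fully modified MOE shouldn't recruit RNase H.
3. The damage could be sequence-specific or on-target. A second, non-overlapping MOE should reproduce only the on-target effects.

Run a four-week pilot with the MOE at 0.5, 1.5 and 5 µM, with untreated and 5 µM control-oligo groups, ideally six organoids each. Replenish at medium changes. Include the morpholino at 5 to 10 µM weekly, with its own control oligo plus Endo-Porter. Follow size and LDH weekly, and finish with skipping, total mRNA, protein and cleaved caspase-3 staining. Skipping often builds over time, so a lower MOE dose may also catch up.

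Take the oligo and lowest dose that give enough skipping with healthy tissue at week four. If none does, try weekly MOE pulses or a mixed backbone with fewer phosphorothioates. If morpholino skipping is still rising, add time or doses before raising the concentration, and if it stays flat, improve delivery.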